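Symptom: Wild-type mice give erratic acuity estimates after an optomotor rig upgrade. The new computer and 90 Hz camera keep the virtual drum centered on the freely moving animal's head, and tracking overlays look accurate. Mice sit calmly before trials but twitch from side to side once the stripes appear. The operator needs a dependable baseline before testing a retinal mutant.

The telling detail is that agitation arrived with faster hardware. A drum that recenters abruptly enlarges the stripes on one side, much like a looming object. The mouse may recoil, shifting the drum and provoking another recoil. Accurate tracking does not prevent this.

To diagnose it, plot head and drum positions together, and look for repeated sequences of shift, jerk and further shift. This explanation rests on informal observation, so confirm it in your own logs.

To correct it, slow the drum by averaging head position over about 0.7 seconds, or roughly 60 frames at 90 Hz. A 20-frame setting inherited from a 30 Hz camera now covers only a third of its former duration. Average the center alone, leaving rotation and scored angles untouched. Do not substitute a One Euro filter, which smooths least during a jerk.

Widen the window with live mice until the bouts end. Replayed recordings cannot verify the repair, because they never respond to the display. Hold the final value constant across genotypes, and repeat this check after every upgrade.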